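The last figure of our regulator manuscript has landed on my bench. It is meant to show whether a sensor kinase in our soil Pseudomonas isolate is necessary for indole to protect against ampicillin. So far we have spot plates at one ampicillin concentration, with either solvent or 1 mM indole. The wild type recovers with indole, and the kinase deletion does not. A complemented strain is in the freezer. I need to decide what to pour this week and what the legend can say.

The routine move would be to adjust ampicillin for the mutant and keep indole at 1 mM, but that assumes the deletion leaves the useful indole range where it was. If the range has moved, I could repeat the negative result perfectly and still draw the wrong conclusion. Perhaps mutations alter the balance between indole inducing defences and causing stress, though that explanation is unproven.

I will begin by finding drug levels that knock back the wild type, deletion and complemented strain severely and comparably. Most of my effort then goes into varying indole. Five levels (0, 0.1, 0.25, 0.5 and 1 mM), each with and without ampicillin, come to thirty plates for three strains. A deletion that still fails to respond gets 0.05 mM, 2 mM if it grows there, and drug levels on either side. I cannot predict the direction, since what is known is qualitative and mostly concerns P. aeruginosa.

I need a separate tub for every indole level because the vapour is active. I also need a fixed 24-hour reading, as low doses can be used up within hours. Dilution spots remain my readout, because a broth MIC might not move.

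From counts N(a,i), at antibiotic level a and indole level i, I will plot P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]. I will show spots without colonies as detection limits and label any dose at which indole itself hinders growth. Odd survivors get regrown on unsupplemented medium and challenged again, in case they are simply resistant.

The legend follows from the curves. Reproducible recovery at any dose means the kinase is not strictly required. A sideways shift suggests it influences the dose needed, and a reduced maximum suggests a partial role. I will write "required within the tested range" only if the deletion stays flat at all tolerated doses while the complemented strain responds.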